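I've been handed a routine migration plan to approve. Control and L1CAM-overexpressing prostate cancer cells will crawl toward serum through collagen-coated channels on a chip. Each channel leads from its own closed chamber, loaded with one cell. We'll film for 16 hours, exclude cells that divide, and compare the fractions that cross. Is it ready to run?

Most people would ask whether faster growth could pad the count, but we follow the original cells and exclude divisions.

More interesting is that we're altering adhesion while scoring passage. Any additional trait that influences a score can masquerade as the one being tested. In transwells seeded heavily and left for long, L1CAM can appear to suppress movement that it actually promotes, probably because cells bind each other above the pores. That is the reason for sparse seeding and early fixation there.

But a cell can only be held back by a neighbour if it has one. Ours each sit in a separate chamber, so cell-cell adhesion cannot contribute to the fraction crossing. I see no need for a density comparison or an aggregation test, and I'll approve the plan as it stands.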